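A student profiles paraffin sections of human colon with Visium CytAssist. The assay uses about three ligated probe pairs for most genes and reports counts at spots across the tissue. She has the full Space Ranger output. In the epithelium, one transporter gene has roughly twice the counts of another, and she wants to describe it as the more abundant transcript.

**1. What should she examine before making that claim?**

She should examine each probe's mean across tissue-covered spots, counting zeros and pooling sections. As in single-cell Flex, totals combine probes whose yields may differ a hundredfold or more. One working probe versus three could produce a roughly threefold gap at equal abundance, enough to explain her observation.

**2. How can she reduce this effect?**

From the raw probe matrix, she computes r = probe mean / highest probe mean for the gene. She discards probes with r below 0.2, using the same list for every section. In each spot, she divides the gene's remaining counts by its number of remaining probes, then normalizes. Dividing by all designed probes would leave the bias untouched.

**3. Does the new value settle the question?**

No. It is not absolute abundance, and better accuracy has not been demonstrated. She should try cutoffs of 0.1 and 0.3, compare with ordinary totals, and confirm that each leading probe follows the expected anatomy. If the order flips, she should report it as unresolved.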